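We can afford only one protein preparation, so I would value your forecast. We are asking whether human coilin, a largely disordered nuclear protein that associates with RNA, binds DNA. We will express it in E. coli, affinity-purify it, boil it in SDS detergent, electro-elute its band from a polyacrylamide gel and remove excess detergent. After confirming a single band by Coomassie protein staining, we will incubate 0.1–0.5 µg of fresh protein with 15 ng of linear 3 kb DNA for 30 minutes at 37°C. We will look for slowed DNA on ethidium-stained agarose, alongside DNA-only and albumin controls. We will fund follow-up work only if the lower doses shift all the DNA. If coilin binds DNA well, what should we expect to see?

On quantity alone, you should have enough protein. Coilin is about 63 kDa, so 0.1 µg is roughly 1.6 pmol, against about 8 fmol of DNA. That is 200 proteins per molecule, or one per 15 base pairs, which should shift everything if binding is tight and most of the protein is available.

Boiling in SDS could ruin a folded binding site, but disordered regions have little structure to lose, so that worries me less here. Leftover detergent could mask positive charges, although your removal step and dilution into the reaction should reduce that problem.

What your procedure never specifically removes is RNA. Once the bacteria lyse, coilin meets abundant RNA and can carry it through the affinity column. Boiling in SDS separates them without destroying the RNA, which also runs towards the positive electrode. Fragments of many lengths spread down the lane, and those level with coilin will be electro-eluted with it. As you remove detergent, they can bind again, occupying the basic regions that DNA would need. Coomassie does not reveal RNA, so the band would still look pure.

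Contamination of just 15 percent by mass would put 15 ng of RNA in your lowest dose, matching the DNA, and each increase in protein brings more with it. If coilin prefers RNA, only a small fraction may be free. Neither albumin nor DNA alone would expose this competition.

My forecast is therefore that even a good DNA binder risks giving little or only partial shifting at the lower doses, with smearing or a clear shift mainly at the top. I consider that a substantial possibility rather than a certainty, but it makes your funding rule unsafe. Treat the preparation with RNase before the preparative gel, which will then separate the small enzyme from coilin, and run a protein-only lane with a sensitive nucleic acid stain to check that the RNA is gone. Only then should a weak shift at low doses count against funding.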